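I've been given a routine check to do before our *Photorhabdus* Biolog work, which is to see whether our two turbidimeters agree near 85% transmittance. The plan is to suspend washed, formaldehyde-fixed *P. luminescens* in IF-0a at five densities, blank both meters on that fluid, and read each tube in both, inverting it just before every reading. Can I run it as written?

Settling is the familiar nuisance, and inverting the tubes covers it. I do pause at seeing a stock fluid paired with an organism it may not suit, since that can depress every measurement in a set. IF-0a is reported to inhibit *Photorhabdus* growth and respiration, for unknown reasons, and tested strains can't use inorganic nitrogen. That's why live profiling calls for ammonium-free M9, with Casamino Acids for carbon plates or mannose for nitrogen plates.

For any of that to matter, though, the cells must be metabolising. Mine will be fixed, and all they have to do is scatter light, in the very same tube for both meters. The plan is ready. I'll use IF-0a, set each meter to 100% on the blank, read the five tubes, and compare the paired values.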